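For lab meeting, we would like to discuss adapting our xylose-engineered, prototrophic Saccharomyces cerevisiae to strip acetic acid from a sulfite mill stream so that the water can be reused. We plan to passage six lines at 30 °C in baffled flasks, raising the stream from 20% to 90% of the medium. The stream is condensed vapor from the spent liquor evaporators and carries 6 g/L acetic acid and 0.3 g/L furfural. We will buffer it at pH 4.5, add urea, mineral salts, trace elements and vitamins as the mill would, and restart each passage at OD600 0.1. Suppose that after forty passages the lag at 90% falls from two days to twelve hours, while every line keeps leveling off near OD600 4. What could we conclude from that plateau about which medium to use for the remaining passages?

Does the plateau mean the stream is still too toxic? That is tempting, since acetic acid has a pKa of 4.76 and is mostly in its permeant form at pH 4.5. Yet the lag has shortened greatly while all six lines stop at the same density, which makes me suspect a fixed supply of something.

What are the cells eating? Spent sulfite liquor contains sugars, but this is its condensed vapor, and sugars don't evaporate. Barring entrained droplets, the xylose pathway has nothing to use. The supplements provide essentially no growth carbon, so acetic acid is the main substrate.

How much growth would it support? At 90%, there is 0.9 × 6 = 5.4 g/L. Assuming about 0.3 g of dry cells per gram, I get 5.4 × 0.3 ≈ 1.6 g/L. At roughly 0.4 g/L per OD unit, that is 1.6 / 0.4 = OD 4. Both factors are approximate, but the plateau sits where complete consumption would put it.

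Could something else stop growth there? Nitrogen, minerals and vitamins are supplied, so deficiency is unlikely. Poor aeration in baffled flasks would mainly slow growth. Furfural at this level chiefly lengthens the lag and is converted by the cells. I can't dismiss pH as easily, because consuming acetate raises it and could overwhelm a weak buffer. Density alone also can't prove that the acid is gone.

Would a richer medium help? Sugar would raise the OD, but it would select for growth on a substrate the condensate lacks, and glucose represses acetate use. The mill needs acid removed, and extra biomass is only more to separate.

I would therefore keep the 90% condensate medium without added sugar and judge progress by the time taken to clear the acid. I am fairly confident that the plateau is carbon exhaustion. Measure residual acetate and pH once at the plateau, where I expect you to find almost no acetate left.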